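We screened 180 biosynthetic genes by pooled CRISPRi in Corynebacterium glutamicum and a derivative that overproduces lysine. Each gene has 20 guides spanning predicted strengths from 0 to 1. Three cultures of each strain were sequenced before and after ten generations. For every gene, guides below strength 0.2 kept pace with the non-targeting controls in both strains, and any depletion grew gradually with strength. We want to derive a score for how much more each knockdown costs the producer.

Begin with growth. If control cells double G times while cells carrying a guide grow at a fraction r of their rate, that guide's relative abundance changes by 2^(G(r − 1)). Its log2 fold change against the controls is therefore f = G(r − 1). Because f scales with G, the strains must be compared after equal generations, as they are here.

Guide strength s sets how much enzyme remains. Cells usually tolerate some loss, then slow down, then reach a limit. This suggests f(s) = B/(1 + exp(−H(s − M))), with plateau B, steepness H and midpoint M.

The producer's fitness difference at any strength is d(s) = f_producer(s) − f_parent(s). Weighting all strengths equally gives A, the integral of d(s) from 0 to 1, which is the signed area between the curves.

A gap of height h and width w contributes only hw. That matters when a gene is so sensitive that even weak guides deplete heavily: both curves lie on the floor except at the weak end, and one must also test d(0) and combine the hit lists. Here, however, guides below 0.2 behave like controls for every gene in both strains. Thus d(0) is essentially zero, and the gradual responses spread any differences over a range that area captures. Area is the right score.

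1. Calculate each guide's log2 fold change and subtract the non-targeting median for that culture.
2. Fit the sigmoid for each gene in each strain.
3. Average d(s) over an evenly spaced grid to obtain A.
4. Bootstrap cultures and guides, keeping guides paired between strains, and refit to obtain 95% intervals.
5. Take intervals excluding zero as candidates, and control false discoveries across genes.
6. Plot mean fitted fitness in the producer against the parent, judging candidates against any global trend.

Rank the hits by A. The most negative values mark the knockdowns with the greatest extra cost to the producer.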